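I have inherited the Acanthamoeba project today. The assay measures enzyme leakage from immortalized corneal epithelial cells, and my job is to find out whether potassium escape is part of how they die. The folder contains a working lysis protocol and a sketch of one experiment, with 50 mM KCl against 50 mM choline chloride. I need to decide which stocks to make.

What would I conclude if both salts protected? Very little, since choline and sodium can suppress amoebic killing themselves, and a high dose could flatten a severalfold potency difference. I don't know whether that happens with this amoeba, so I need curves.

I'll make KCl, NaCl and choline chloride for twofold series spanning about 1.5 to 50 mM added. Potassium sulfate at half the molarity will test potassium without extra chloride. I'll note basal potassium, add salts just before the amoebae, and read as early as lysis is measurable. Each dose gets amoeba-free wells for background subtraction, and I'll drop doses that injure the cells.

With no-addition killing set to 100%, I'll fit each curve's plateau, slope and half-inhibitory cation concentration (IC50). My deciding numbers are the control IC50s divided by the KCl IC50. I want their confidence intervals above one, and sulfate agreeing with KCl, before I claim selectivity.

Even then, the amoebae were bathed in salt too. A host mechanism would need channel silencing and evidence that potassium falls before lysis.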